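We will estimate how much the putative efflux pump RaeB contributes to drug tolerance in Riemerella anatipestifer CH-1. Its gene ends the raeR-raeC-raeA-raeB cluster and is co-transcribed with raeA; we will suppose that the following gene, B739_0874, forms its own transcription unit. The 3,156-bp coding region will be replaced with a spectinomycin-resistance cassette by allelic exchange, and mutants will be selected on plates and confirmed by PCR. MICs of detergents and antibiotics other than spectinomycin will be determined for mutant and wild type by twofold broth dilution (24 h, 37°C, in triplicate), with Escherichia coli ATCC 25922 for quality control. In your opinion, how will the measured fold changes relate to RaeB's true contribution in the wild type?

The first thing I would consider with a cassette replacement is polarity, because reduced expression of a downstream gene could be mistaken for loss of RaeB. Here, though, raeB ends the cluster, and B739_0874 has its own transcription unit. Replacing only the coding region leaves the upstream genes intact and interrupts no transcript that the neighbour depends on. Readthrough from the cassette is conceivable, but it would have to change that gene's expression substantially, and the gene would then have to shift an MIC by about twofold. Nothing you describe suggests either.

The marker itself deserves a brief look. If it is aadA, it also modifies streptomycin and could mask or reverse sensitisation to that drug. A spectinomycin-specific enzyme such as Aad9 would not. This only matters if streptomycin is on your panel, since neither enzyme should protect against detergents or unrelated antibiotics, or against gentamicin, kanamycin or amikacin.

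Other pumps may also share substrates with RaeB, so an unchanged MIC would not prove that RaeB cannot transport a compound. However, those pumps are present in the wild type too, and the protection RaeB adds on top of them is what you want to measure. Distortion would require substantial compensatory upregulation in the mutant, which there is no particular reason to expect.

I therefore expect the wild-type MIC divided by the mutant MIC to be a fair estimate of RaeB's net contribution under these conditions, within the resolution of twofold dilutions. Compounds for which RaeB provides meaningful protection should have lower MICs in the mutant, and the rest should be unchanged. A reproducible fourfold or greater drop is convincing, while a single step is marginal. Check the cassette's identity before interpreting streptomycin. Complementation would be useful confirmation, but I would not expect it to change the reading.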